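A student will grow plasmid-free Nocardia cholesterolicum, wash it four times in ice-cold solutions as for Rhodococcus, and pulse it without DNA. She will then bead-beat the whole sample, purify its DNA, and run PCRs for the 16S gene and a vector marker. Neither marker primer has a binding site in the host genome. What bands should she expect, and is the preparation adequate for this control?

Model answer: A relative's handling routine is being applied to cells that readily aggregate. That matters when a result depends on DNA entering individual cells, because clumps probably shield their members and distort their exposure to the pulse. In this species, cold washes can cause clumping and leave very few transformants, which is why room-temperature washes are preferred for transformation.

Her cells may well clump too. However, they receive no DNA, so there is no uptake to lose. Clumped and dispersed cells have the same genome, and bead beating releases template from both.

She should expect a 16S band and no marker band. The cold preparation is adequate, and she can carry it out as written.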